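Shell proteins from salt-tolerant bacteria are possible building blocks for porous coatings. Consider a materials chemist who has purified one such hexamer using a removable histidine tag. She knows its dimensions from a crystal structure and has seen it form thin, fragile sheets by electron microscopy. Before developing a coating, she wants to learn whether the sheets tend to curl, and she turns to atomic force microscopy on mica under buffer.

The way a fragile sheet is attached can determine the shape that the microscope records. Although removing a purification tag usually seems prudent, here the chemist should retain it, together with its linker and protease site. Mica is negatively charged, and without the cationic tag the protein may fail to adsorb. Magnesium and several times more protein can overcome that failure, but may yield flat sheets that conceal a tendency to curl. The likely reason is that direct adhesion pulls the sheet against the mineral, whereas flexible tags moor it slightly above.

She first identifies the face that bears the tag, since it will probably point toward the mica. Either terminus can serve, although placement can affect solubility and the evidence for curvature comes from C-terminal tags.

She then deposits about 50–100 ng at pH 6.5 without divalent cations. The acidity matters because histidines gain charge below pH 7. MES or phosphate is a sensible buffer, particularly for carboxysome proteins. The goal is scattered islands, and the range between empty and fully covered mica can be narrow. If nothing binds, she lowers the pH by half a unit or adds a little protein before considering magnesium.

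Assembly takes from tens of minutes to about an hour. She follows it by rescanning and adjusts time and monovalent salt as necessary. She avoids glutaraldehyde, which can damage the sheets, and keeps successive scans separate because the patches change.

A tethered layer should exceed the protein's own thickness by very roughly a nanometer. A profile across each patch gives its slope as arctan(rim rise / horizontal distance). A rim raised by much less than one protein thickness is unlikely to be a second layer, and a solitary curved island is unlikely to have buckled through crowding.

Experience is confined to one protein family, so she should try another linker and a similarly tagged relative if she can. Some proteins stay flat even when tethered, and curling on mica does not prove curling elsewhere.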